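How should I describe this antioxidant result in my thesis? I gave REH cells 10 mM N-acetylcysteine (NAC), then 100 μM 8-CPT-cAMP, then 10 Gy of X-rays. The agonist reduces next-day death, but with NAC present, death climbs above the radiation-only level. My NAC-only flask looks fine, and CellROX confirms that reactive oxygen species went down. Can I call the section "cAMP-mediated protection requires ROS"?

Not on this evidence. Simply cancelling protection should return death to about the radiation-only level. Overshooting it points to toxicity, and NAC combined with 8-CPT-cAMP is toxic to REH cells. At your concentrations, expect roughly a third or more to die with no X-rays at all.

Your controls miss this. The NAC-only flask lacks half of the lethal pair, and CellROX shows that ROS fell without showing why cells died. Ascorbate also removes ROS, yet does not cause this apoptosis.

Set up unirradiated flasks with vehicle, agonist, scavenger and both. If the last shows clearly more death than the single treatments, abandon that scavenger. Don't subtract the excess or assume that less NAC will be safe.

Next, redo all four conditions, with and without X-rays, using a one-hour pretreatment with 100 μM ascorbate. Once that combination proves harmless and ROS are down, compare radiation-specific killing, 1 − (irradiated viability / matched unirradiated viability). Your heading is justified only if the agonist's benefit disappears and a second compatible scavenger gives the same answer.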